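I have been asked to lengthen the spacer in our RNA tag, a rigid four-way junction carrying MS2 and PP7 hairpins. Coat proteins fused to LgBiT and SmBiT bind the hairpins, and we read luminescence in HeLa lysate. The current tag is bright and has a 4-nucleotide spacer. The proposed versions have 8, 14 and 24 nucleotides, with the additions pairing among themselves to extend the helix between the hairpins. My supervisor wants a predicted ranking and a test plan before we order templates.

I need to know where each addition points the second hairpin. A helix turns about 33 degrees per base pair, and these additions supply both strands. I will fold each complete tag to confirm the pairing, but my starting count is half the added nucleotides. Each pair also adds about 0.28 nm.

| Spacer | Added nucleotides | Added pairs | Rotation | Extension |
|---|---|---|---|---|
| 8 | 4 | 2 | 66 degrees | 0.6 nm |
| 14 | 10 | 5 | 165 degrees | 1.4 nm |
| 24 | 20 | 10 | 330 degrees | 2.8 nm |

I rank by phase first and distance second. The 14 is nearly half a turn away and may sit at background. The 24 comes almost full circle and should recover partly, since distance still costs light. Both it and the 8 should beat the 14. Multiplying nucleotides by 33 would have put the 14 at 330 degrees, and I would have recommended the likeliest failure. Flexible protein linkers are unlikely to rescue it.

The angles are approximate, and this picture is inferred from one scaffold family, so I will order spacers from 4 to 28 in steps of two. A trough followed by a rebound would support phase, whereas distance alone predicts a steady decline. I will try both hairpin orders before touching stems or linkers, because order alone can switch the signal off.

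I will report fold change over reporter without RNA, keeping low-affinity SmBiT to limit background. Single hairpins and a binding-defective mutant should stay dark, and a flexible tag will be my benchmark. I will titrate the RNA and compare matched amounts, since excess RNA puts the halves on different molecules. Dark designs need a misfolding check, and any later change of reporter means rescreening nearby spacers.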